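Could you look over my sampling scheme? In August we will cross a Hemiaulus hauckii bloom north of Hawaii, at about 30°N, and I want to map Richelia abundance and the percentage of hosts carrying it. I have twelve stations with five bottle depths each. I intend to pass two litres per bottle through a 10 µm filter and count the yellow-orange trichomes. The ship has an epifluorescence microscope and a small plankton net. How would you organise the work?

Keep your filters for counting hosts by species, but add live microscopy aboard. Richelia in these H. hauckii blooms may glow the same red as the chloroplasts and disappear against a filter. Your map could show zeros where almost all hosts carry it.

Tow the net gently at every station and put fresh material in seawater on glass. Do not rely on preserved samples. Choose cells across many chains, count them, and press the coverslip until their contents separate. Using optics that transmit red, look for trichomes ending in a heterocyst, recording colour and heterocyst number. Call a cell empty only once it is dispersed, and tally unreadable cells apart.

For each bottle, heterocysts per litre = hosts per litre × (positive hosts ÷ scored hosts) × mean heterocysts per positive host.

Base uncertainty on variation among chains and tows, and state that you assume the ratios hold at all five depths. Compare filters, intact cells and crushed cells at station one and in each new water mass. Where symbionts are orange and all three agree, your original scheme is adequate.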